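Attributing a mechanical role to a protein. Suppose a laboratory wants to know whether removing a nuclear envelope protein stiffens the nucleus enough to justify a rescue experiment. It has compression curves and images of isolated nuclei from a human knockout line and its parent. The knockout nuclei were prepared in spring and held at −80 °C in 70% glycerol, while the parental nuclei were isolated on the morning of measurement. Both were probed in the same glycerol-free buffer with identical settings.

These data cannot separate genotype from storage. Nuclei frozen in this medium may remain about a quarter narrower and a third shorter once returned to buffer. Smaller nuclei tend to have higher apparent moduli, so storage alone might double the value, although that estimate is extrapolated. Before attempting a rescue, compare both lines fresh, or both identically stored, at equal indentation and frequency. Fit each nucleus with its own width and height, and plot modulus against size. Measuring fresh and thawed portions of one parental preparation shows how much storage contributes.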